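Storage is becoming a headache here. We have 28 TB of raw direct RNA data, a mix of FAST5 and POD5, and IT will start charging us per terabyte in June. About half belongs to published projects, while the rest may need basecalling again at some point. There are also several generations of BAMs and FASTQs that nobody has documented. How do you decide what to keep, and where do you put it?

I would keep one verified copy of the raw signal for every useful run, plus a backup, and delete most of the derived files. Basecalls can be regenerated, but signal cannot.

Start with a spreadsheet listing each run's sample, owner, chemistry, size and any accession. Failed runs and duplicates are the easy savings, especially runs held as both FAST5 and POD5. Convert the remaining FAST5 with pod5 convert fast5, which often saves a third or more on older gzip-compressed files, though less on newer ones. Compare read counts and basecall a subset before deleting originals.

For the published half, deposit the raw signal in ENA or SRA, or a controlled-access archive such as EGA if human consent requires it. Check existing accessions, because many contain only FASTQs, and confirm the accepted format before converting those runs. Once you have tested a download and checked your funder's retention rules, drop the local copy. Start this first, as uploading 14 TB can take weeks.

Keep anything you expect to basecall within six months on active storage, and put the rest on institutional tape if available. Otherwise, AWS Glacier Deep Archive costs about $1 per TB per month, but has a 180 day minimum, and retrieving and downloading costs roughly $100 per TB. If you expect repeated access, a NAS with an off-site backup may be cheaper. Archive by run, with checksums and a README.

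For BAMs and FASTQs, keep the versions behind published results and one current BAM per run, including unmapped reads and modification tags. Running samtools view -H often reveals the basecaller, model and commands behind an undocumented BAM. Give everyone 30 days to claim the rest, then delete it wherever the raw data survives.

Finally, Dorado dropped RNA002 support in version 1.0, so archive a compatible release and its model alongside those runs. They are unlikely to gain better basecalls, making them your best candidates for cold storage.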